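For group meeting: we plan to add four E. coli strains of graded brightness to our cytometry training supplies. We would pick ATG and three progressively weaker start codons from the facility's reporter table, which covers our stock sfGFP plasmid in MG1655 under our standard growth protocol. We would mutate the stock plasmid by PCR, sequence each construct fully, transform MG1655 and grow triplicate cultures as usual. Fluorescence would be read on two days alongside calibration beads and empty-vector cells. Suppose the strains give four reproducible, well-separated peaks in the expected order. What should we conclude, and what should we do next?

If the peaks fall in the expected order, could anything besides the start codon have put them there? PCR might introduce a second mutation that alters the fluorophore or plasmid copy number, but full sequencing would reveal it. Start codon strength also depends on the neighboring sequence, host and growth conditions, which would worry us if we were borrowing a ranking from another system. Our table covers this very plasmid in MG1655 under our own protocol, so it should transfer well.

We might wonder whether the dimmest peak is just autofluorescence or debris. The empty-vector cells share the host and handling, so we will see directly where background lies. The brightest strain could grow a little more slowly or differ in cell size, and changing a codon can alter mRNA folding as well as initiator tRNA pairing. Those effects would matter if we were measuring initiation efficiency, but trainees only need populations that land in predictable places.

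Could the separation be a lucky culture or a favorable instrument setting? That seems very unlikely with triplicates read on two days. Beads differ optically from bacteria, but that does not stop them from tracking the instrument between sessions. Serious plasmid loss would appear as a dark subpopulation, which would be hard to miss beside four clean peaks.

We can therefore conclude with good confidence that the constructs behave as the table predicts and give us the graded set we wanted under our standard conditions. We should go ahead as planned and, given that result, freeze the verified strains as glycerol stocks and add them to the training supplies with their sequences, settings and bead-referenced histograms.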